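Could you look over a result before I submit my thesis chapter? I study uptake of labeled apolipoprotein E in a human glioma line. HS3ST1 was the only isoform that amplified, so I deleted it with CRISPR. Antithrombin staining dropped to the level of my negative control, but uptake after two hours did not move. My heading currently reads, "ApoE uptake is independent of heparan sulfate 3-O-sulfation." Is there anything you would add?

That heading would dismiss a modification your cells may still carry. Antithrombin overlooks many 3-O-sulfated motifs, and failed amplification does not show that their products are gone. Something like three-quarters of the measured total can remain, although the evidence is sparse and your line may differ.

Change it to "ApoE uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate," and say that other structures are untested. That correction is essential even without further experiments.

To learn what you removed, take about four million cells per genotype through protease digestion, a carbon-13 recovery spike, anion exchange and desalting. Add several labeled 3-O-sulfated standards, cut with heparin lyases I and II, add labeled disaccharides, and tag with 2-aminoacridone. Measure disaccharides and the resistant tetrasaccharides, which hold many of these sites, by LC-MS/MS. Multiply each native-to-standard area ratio by its spike, and compare species and totals.

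Then test heparinase sensitivity, followed by competition with oligosaccharides matched except for one 3-O-sulfate. Bear in mind that extra charge could explain any preference.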